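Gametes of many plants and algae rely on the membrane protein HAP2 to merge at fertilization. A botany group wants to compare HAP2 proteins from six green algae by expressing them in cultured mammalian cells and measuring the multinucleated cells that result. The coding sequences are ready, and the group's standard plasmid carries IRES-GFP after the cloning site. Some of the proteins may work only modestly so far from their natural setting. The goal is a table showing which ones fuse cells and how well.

A syncytium appears only when enough active protein reaches the surface of a permissive cell. Picture the drive toward fusion as potency multiplied by surface amount, with nothing visible below some threshold. A potent protein can lose much of its supply and still pass, whereas a marginal one disappears after a small reduction.

Anything in the construct that reduces supply could therefore erase the weakest candidates selectively. A downstream IRES-GFP might do so without changing one amino acid, and because GFP is translated independently, the cells could remain green. Such cassettes can hide weak fusion, although this explanation is unproven and the risk for HAP2 is unknown. Tags can also alter abundance or location. A strong control has too much margin to reveal either problem. The procedure follows from this.

1. Base all activity calls on untagged genes, each alone on its transcript in a common backbone. This is the decisive step. Retest any existing reporter negatives this way before tagging them.
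2. Check transfection using a separate GFP plasmid in parallel wells. If you prefer co-transfection, confirm that weak positives survive it.
3. Since cells differ in permissiveness, include a highly transfectable line such as 293T or Cos7. Run empty vector and a known fusogen in every line, and interpret negatives only where the latter works.
4. Stain nuclei and F-actin, and record syncytium frequency. Calculate diameter from two measurements as (d1 + d2)/2 for at least 30 syncytia across four wells. Compare constructs by Kruskal-Wallis and Dunn's tests.
5. Use IRES versions to assess transcript presence, and tagged versions to assess protein expression and location. Before trusting either, compare it with its own unmodified version at matched times, such as 18 and 48 hours.
6. Where formats repeatedly disagree, enter the protein as fusogenic with construct-dependent detection. Where none works, enter no detectable fusion under these conditions, then investigate production and surface delivery.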